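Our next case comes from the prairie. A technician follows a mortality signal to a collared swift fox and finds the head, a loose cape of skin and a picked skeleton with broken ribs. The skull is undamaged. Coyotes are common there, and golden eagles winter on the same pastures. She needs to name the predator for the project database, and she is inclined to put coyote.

What should she do first? She should look in the mouth. A fox seized by an eagle may bite back, and those feathers can remain long after the killing wounds have been eaten. So, before shifting the head, she records whether the jaws are closed, then searches from teeth to throat. Any feather is photographed in place, removed with clean forceps, kept dry by itself and sent for identification. It could, after all, be from a lark the fox ate.

Next she samples wound margins for DNA and skins the forequarters, checking beneath the nape and shoulders. Talon punctures with bleeding indicate an eagle, even with that undamaged skull. Paired canine marks with crushing point toward a mammal. And the ribs? Feeding eagles can sever them, and even tooth marks would only identify a diner.

Eagle feathers in the mouth, with nothing suggesting another killer, justify "probable eagle." Feeding damage alone means "undetermined," and finding no feathers excludes nothing. This reasoning rests on very few Arctic foxes, so for swift foxes she should treat it as tentative and compare it with tracks and camera images.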